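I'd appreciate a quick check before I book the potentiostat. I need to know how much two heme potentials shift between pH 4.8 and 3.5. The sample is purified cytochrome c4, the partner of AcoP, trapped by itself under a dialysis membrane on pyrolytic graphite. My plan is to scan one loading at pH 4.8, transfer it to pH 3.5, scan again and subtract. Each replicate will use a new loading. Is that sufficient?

Yes, that will do. Acid steps become a problem when a protein loses its direct electrode signal despite remaining folded in solution, as AcoP largely does on graphite at pH 3.5 or lower. That is why an unfamiliar combination of protein and surface needs its working range established. Your sample, however, is cytochrome c4, which keeps both heme waves on graphite at pH 3.5, and you are going no lower.

Let the voltammogram settle at pH 4.8 and record it. Transfer the electrode, allow the new buffer to equilibrate across the membrane, and record at pH 3.5 with the same scan rate, temperature and reference electrode. For each heme, take the midpoint as the mean of its oxidation and reduction peak potentials. Subtract the pH 4.8 value from the pH 3.5 value, and use the spread among your replicates to estimate the uncertainty.

Book the instrument and run the experiment as you have described it.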